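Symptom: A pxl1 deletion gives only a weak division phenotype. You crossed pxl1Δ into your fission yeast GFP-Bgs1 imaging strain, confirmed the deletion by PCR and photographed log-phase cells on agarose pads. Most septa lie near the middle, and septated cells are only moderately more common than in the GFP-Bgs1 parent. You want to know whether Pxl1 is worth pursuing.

Likely cause: GFP-Bgs1 partially suppresses the ring sliding and septation defects of pxl1Δ. Sharing the tag does not cancel this, because the parent's septa are already centered and only the mutant has room to improve.

Remedy: Stain wild type and pxl1Δ, each with and without the tag, with Calcofluor White. Count septated cells and septa lying more than 10% of cell length from the center. Take the effect size from the untagged pair. Until then, report that Pxl1 contributes, name the background, and say that your measurement probably underestimates its role.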